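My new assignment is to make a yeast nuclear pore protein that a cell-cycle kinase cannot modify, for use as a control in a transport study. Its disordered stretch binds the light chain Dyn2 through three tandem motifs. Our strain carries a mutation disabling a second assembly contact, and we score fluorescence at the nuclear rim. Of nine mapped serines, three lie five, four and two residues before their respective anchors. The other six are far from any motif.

My first instinct is to replace all nine, but that would edit every Dyn2 binding site. Dyn2 is a relative of DYNLL1, which grips a strand extending well ahead of its three-residue anchor. Even a serine five positions back can matter. Small losses at three motifs could accumulate, and our strain has no backup contact. My supposed control might simply assemble badly.

I will look for structures to set Dyn2's own boundaries. Meanwhile, I will provisionally protect each anchor, at least five preceding residues and a couple following, counting doubtful positions as inside. The working construct gets only the six remote alanines. The three nearby serines get separate single mutants, then pairs and the triple.

For each, I need rim intensity and quantitative Dyn2 recovery in our sensitized strain, beside the parent and an anchor-disabled version. Normal localization in a healthy strain would not clear a mutant. Comparing binding with the kinase off and on, then testing unphosphorylated fragments, will help distinguish lost phosphate from lost contacts.

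When I hand over the six-alanine construct, I must explain that three sites can still be phosphorylated.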